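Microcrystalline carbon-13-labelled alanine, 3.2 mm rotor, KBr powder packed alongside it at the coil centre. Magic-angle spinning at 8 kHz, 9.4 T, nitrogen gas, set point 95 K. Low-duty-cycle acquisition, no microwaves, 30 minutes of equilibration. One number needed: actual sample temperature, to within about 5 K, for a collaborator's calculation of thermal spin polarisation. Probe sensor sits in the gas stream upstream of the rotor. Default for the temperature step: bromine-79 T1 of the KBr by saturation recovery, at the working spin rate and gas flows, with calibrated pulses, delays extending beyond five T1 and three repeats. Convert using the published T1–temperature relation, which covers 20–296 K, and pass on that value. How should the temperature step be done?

The number I need is the alanine's temperature while spinning. The upstream sensor misses warming along the gas path and friction at the rotor, but the KBr experiences both, at the working spin rate and flows.

Could the KBr differ from the alanine? They sit together at the coil centre, and heat should cross a few millimetres of packed powder in seconds to minutes, well within the 30 minutes allowed. With no microwaves and a low duty cycle, nothing heats either powder appreciably on its own, so a 5 K difference is implausible.

Could the bromine magnetisation recover by some route that spoils the calibration? Its relaxation is quadrupolar and driven by lattice vibrations, so it depends little on field or spinning at 8 kHz. Carbon-13 resonates nearby at 9.4 T, but the gap is about 400 kHz, far beyond the spin rate or any dipolar coupling, and the nuclei are in separate crystals. That excludes meaningful exchange or signal overlap.

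Then comes the fit. Calibrated pulses and delays beyond five T1 define the curve and its plateau, and residual magnetisation after saturation mainly changes the fitted amplitude. Near 95 K, T1 should be of order a second, so the measurement is easy to repeat.

Finally, I convert to temperature. T1 varies roughly as the inverse square of temperature here, or a little more steeply, so 5 K corresponds to at least a 10% change. I expect the fit to be good to a few percent, or 1–2 K, and the three repeats will show the scatter. Even a sample tens of kelvin above the set point lies well within the 20–296 K calibration.

Nothing here threatens the 5 K tolerance. I will measure the bromine-79 T1 as planned, convert it with the published relation and pass on that temperature.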